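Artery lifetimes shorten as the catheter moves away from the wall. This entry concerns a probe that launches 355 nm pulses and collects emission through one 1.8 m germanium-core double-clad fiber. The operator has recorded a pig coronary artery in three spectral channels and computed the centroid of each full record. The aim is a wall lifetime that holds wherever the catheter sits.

The likely cause is fiber fluorescence included in the centroid. With a cladding launch, it arises mainly at the input end and reaches the detector as an early burst. Wall emission comes one round trip later, about 18 ns for this probe. As the wall recedes, its signal weakens and the burst's share grows. By calculation, a one-tenth share shortens the answer by about 1.8 ns.

Changing filters will not help, because the spectra overlap. You can usually keep the fiber and separate the signals by arrival time.

1. Align the beam into the inner cladding, sending as little as possible into the core.
2. Record saline and then a fluorescent sample. Confirm that the burst does not saturate the detector.
3. Overlay the records. The later pulse that is missing from saline is the one to measure.
4. Open a gate in the dip before that pulse, preserving its entire rise and five to seven lifetimes of decay. Saline should be flat across this interval.
5. Remove the constant baseline and compute τ = ΣtI(t)/ΣI(t) − t₀ within the gate, where I is the signal at time t. For each channel, obtain t₀ by subtracting a reference dye's known lifetime from its gated centroid.
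6. Repeat at several distances from one spot, where the lifetime should now hold steady. Finish by measuring an independent standard.

If saline still slopes downward in the gate, subtract that blank or fit a longer fiber. Each added meter buys about 10 ns. Short fibers and slow detectors can leave the pulses merged. If saline shows a bump at the tissue's arrival time, inspect the glue and sheath near the tip, since no gate can remove their emission.

Support for this remedy comes from a single 355 nm system, so treat the overlay as a required check on your own catheter.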